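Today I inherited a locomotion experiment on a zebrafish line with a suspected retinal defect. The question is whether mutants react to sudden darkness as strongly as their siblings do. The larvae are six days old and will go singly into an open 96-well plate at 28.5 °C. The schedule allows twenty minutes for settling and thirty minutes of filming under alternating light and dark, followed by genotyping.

Do these wells need covering? Over several days they would lose enough water to concentrate the salts, and each refill would suddenly dilute them again. That is when I would apply optical adhesive film and discard data from wells with bubbles.

My fish, however, spend only fifty minutes in the plate. Evaporation will be slight, and no refill will come due. Film would just cost me wells. I will run the plate open as planned, check detection under both lighting conditions, and compare the genotypes' responses to darkness.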